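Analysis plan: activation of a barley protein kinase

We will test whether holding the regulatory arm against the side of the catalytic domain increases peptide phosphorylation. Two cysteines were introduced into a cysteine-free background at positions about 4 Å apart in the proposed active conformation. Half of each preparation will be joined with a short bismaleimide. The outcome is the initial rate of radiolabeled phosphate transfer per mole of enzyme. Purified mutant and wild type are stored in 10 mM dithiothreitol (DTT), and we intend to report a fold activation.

The untreated mutant will be presumed locked until shown otherwise. Cysteines this close can form a disulfide that holds the same conformation as the linker and may survive 10 mM DTT. If a fraction f is already locked, activities add linearly, and both locks work equally well, apparent activation cannot exceed 1/f. A half-locked denominator would limit our estimate to twofold.

1. We will choose enzyme dilutions and early sampling times that keep the untreated mutant in the linear range even if it is fully activated.

2. We will prepare the reference by reducing the mutant thoroughly, removing the reductant, and adding bismaleimide immediately, since it needs free thiols.

3. The decisive measurement will be a titration of fresh DTT at 0, 10, 25, 50, 100 and 150 mM against untreated mutant, crosslinked mutant and wild type. The chemical link resists DTT, so a decline confined to untreated mutant will point to a disulfide. A shared decline will suggest general inhibition.

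4. Starting from 100 mM DTT at pH 8 for 30–60 minutes at room temperature, we will select the lowest concentration and shortest incubation that bring the ratio of untreated to crosslinked activity to a low plateau.

5. Both samples will remain at that concentration throughout the assay to prevent reoxidation. If the assay cannot tolerate it, a single-cysteine variant in the same background will supply the baseline. Capping the reduced cysteines is acceptable if capping leaves that variant's activity intact.

6. Aliquots under final assay conditions will be acid-quenched, alkylated under denaturing conditions, and examined by mass spectrometry.

Fold activation will be the crosslinked rate divided by the verified unlocked rate in matching buffer. The evidence for such DTT resistance is indirect and limited to one helicase, so these conditions are untested starting points.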